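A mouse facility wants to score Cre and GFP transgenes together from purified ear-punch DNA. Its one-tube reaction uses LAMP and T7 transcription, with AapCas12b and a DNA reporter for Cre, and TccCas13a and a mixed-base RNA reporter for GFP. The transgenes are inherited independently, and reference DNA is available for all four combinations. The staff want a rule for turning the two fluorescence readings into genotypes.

The usual rule assigns each color to one gene, but it assumes that only Cas13a cuts RNA. Activated AapCas12b can do so too. Before much reporter is consumed, RNA-channel fluorescence above background grows approximately as

rate = R × (aA + bB),

where R is reporter concentration, A and B are the activated Cas13a and Cas12b concentrations, and a and b describe their activity on that reporter. The channel identifies GFP only if bB is negligible. The procedure follows from this.

1. A blank has B = 0 and reveals nothing about b. Instead, make A zero and B large by running abundant Cre-only DNA in the full mixture. Labs disagree on whether bB matters, so measure it. Also compare every activated enzyme–reporter pairing with its blank at working temperature, using about 100 nM Cas12b and guide, abundant target and 1 µM reporter in amplification buffer. Without crosstalk, keep TccCas13a.

2. Otherwise, make b nearly zero with poly(U), which AapCas12b spares. Detect GFP with HheCas13a, which prefers poly(U), and read Cre on poly(T). Because aA must still be large and HheCas13a sometimes fails in one pot, screen primers and guides first.

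3. A mixed-base channel with appreciable b means that either target is present. TccCas13a can therefore report only an internal control, with Cre also proving sample validity. Total darkness is invalid. Its slight cutting of poly(U) falls as that reporter's R is lowered.

4. Begin with 80 nM of each complex, 4 µM DNA reporter and, as needed, 1 µM poly(U) and 2 µM mixed-base reporter, for an hour at 56 °C.

5. For no target, single targets and every combination, calculate (F − blank)/(highest F − blank) within each channel. Cre alone must leave GFP near zero. A residual requiring active Cas12b but no Cas13a is the bB term, so change reporters.

Since b depends on enzyme, buffer and temperature, recheck it whenever they change. Three-channel evidence is slight, and crude lysates or very unequal targets require separate validation.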